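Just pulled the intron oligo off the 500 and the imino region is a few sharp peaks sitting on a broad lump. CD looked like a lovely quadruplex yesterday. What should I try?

You most likely have a mixture of folds and stacked multimers, which can all give a lovely CD spectrum, especially as CD samples are much more dilute.

1. Dilute to 50 to 100 µM in about 20 mM total potassium, heat at 95 °C for five minutes and cool on ice to favour monomers. Compare with a slowly cooled aliquot.
2. Run a native gel with potassium, including the original sample. Slow bands or smears suggest multimers, while one fast band points to competing monomer folds.
3. For multimers, add one or two thymines at each end to discourage stacking.
4. For competing folds, replace surplus guanines in long tracts with thymine or inosine, and screen several variants by 1D.

Recheck any winner after concentrating, since multimers can creep back.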